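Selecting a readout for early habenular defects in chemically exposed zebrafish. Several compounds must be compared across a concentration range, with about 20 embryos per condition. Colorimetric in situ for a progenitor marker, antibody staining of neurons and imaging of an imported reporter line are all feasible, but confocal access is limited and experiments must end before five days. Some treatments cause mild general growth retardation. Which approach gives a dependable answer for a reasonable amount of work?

I'd use colorimetric in situ for dbx1b at about 36 hpf. You can process whole concentration series together and score them without a confocal.

Keep colour development identical, photograph dorsally and score blind as normal, reduced or absent, using three clutches. To separate habenular defects from delay, measure domain area relative to head width and include both age-matched and stage-matched vehicle controls. Trust effects most at doses that spare general growth.

Normal progenitors can still fail to differentiate, so fix siblings at 48 to 72 hpf. Use your confocal time for neuronal antibody staining of the hits and each compound's highest tolerated dose. Importing the reporter is only worthwhile for live time courses or a much larger screen.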